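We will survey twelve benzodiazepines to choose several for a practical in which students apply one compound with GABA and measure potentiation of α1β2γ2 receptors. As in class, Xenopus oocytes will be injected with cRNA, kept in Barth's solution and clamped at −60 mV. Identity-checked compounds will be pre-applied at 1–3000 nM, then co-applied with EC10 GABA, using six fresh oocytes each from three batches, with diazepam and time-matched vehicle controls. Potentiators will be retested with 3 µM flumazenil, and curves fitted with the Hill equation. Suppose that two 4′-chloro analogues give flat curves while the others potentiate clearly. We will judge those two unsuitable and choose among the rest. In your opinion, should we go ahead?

Your recording measures how much a compound changes the current evoked by a low dose of GABA, which is exactly what the students will measure. The main question is whether a flat curve could hide a compound that would serve them well.

Poor γ2 incorporation would leave αβ receptors that respond to GABA but lack the classical benzodiazepine site. However, the diazepam controls and clear potentiation by the other compounds make that an unlikely explanation for two failures across three batches. Near-saturating GABA could also conceal potentiation, but EC10 leaves ample room for an increase. Time-matched vehicle controls address rundown and solvent effects, while fresh oocytes limit carryover. Identity checks make a mislabelled compound unlikely, and flumazenil tests whether the successful compounds act through the expected site.

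A flat curve does not show that the two analogues fail to bind. They could occupy the site without changing the current, much as flumazenil does, or act only above 3 µM or at other receptor subtypes. Competition against diazepam would help distinguish silent binding from weak affinity, and would matter if you were drawing conclusions about the 4′-chloro group. It would not change your selection, because a silent binder and a non-binder both give students nothing to measure when applied alone with GABA. Likewise, a compound lost to tubing or precipitation under class conditions would be a poor teaching choice, and you have ten working alternatives.

I would go ahead as planned. The survey matches the intended use, and judging the two analogues unsuitable for this practical claims no more than the results would support. I am confident that the risk of discarding a useful compound is small.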